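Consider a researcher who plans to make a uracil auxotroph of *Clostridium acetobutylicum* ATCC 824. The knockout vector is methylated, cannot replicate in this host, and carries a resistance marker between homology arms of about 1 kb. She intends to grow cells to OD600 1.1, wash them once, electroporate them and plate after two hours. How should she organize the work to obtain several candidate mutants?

Integration is rare, so cell preparation matters. Harvest at OD600 0.2–0.25, wash twice in ice-cold anaerobic sucrose-phosphate buffer, add DMSO to 10% (w/v), and allow at least four hours of recovery after pulsing. Make all four changes, since none has been shown to suffice alone. With methylated replicating plasmids, this yields roughly 3,000 times more transformants than her planned method. Laboratories differ in their results, so compare both methods using such a plasmid before switching permanently. For the knockout, use at least 10 µg of vector and plan on only ten to twenty colonies.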